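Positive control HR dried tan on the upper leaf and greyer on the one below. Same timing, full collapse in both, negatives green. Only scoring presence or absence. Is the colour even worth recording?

No, the colour isn't worth recording for presence or absence scoring. Full collapse with the same timing and green negatives means your control worked on both leaves, so score both as positive.

Dead tissue dries to anything from pale grey to tan or brown. The shade varies with leaf age, water content, light and how quickly the patch dries, so two leaves on one plant often look different. It isn't a reliable measure of response strength.

Keep calling HR by collapse of the infiltrated area, on the same day after infiltration each time. Leaf position is more useful to note than colour, because leaf age can affect weaker responses even when a strong control kills everywhere. A quick photograph of each labelled leaf will preserve the appearance should you ever want it.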